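Staining for smooth muscle actin is meant to reveal activated fibroblasts, and in injured mammalian hearts it does. In cut zebrafish hearts whose regeneration is chemically blocked, however, the extra stained cells lack a fibroblast reporter. A marker carried into new surroundings can make one population answer for another's behaviour.

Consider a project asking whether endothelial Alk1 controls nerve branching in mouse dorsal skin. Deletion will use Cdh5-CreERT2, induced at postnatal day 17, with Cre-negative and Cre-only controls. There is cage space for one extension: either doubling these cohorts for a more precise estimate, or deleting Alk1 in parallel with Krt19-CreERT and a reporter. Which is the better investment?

The word "endothelial" rests on one gene, just as "fibroblast" rested on one stain, so any other cell expressing it is silently included. In skin, perineurial cells around nerve bundles express Cdh5 (VE-cadherin) and undergo recombination. Limited evidence indicates that losing Alk1 in them increases branching. Larger cohorts could not separate sheath from vessel, and Cdh5-driven Alk1 mutants die of vascular defects shortly after postnatal day 25, when their nerves show little change.

Choose the second driver, because the first implicates only Cdh5-expressing cells as a group. Krt19-CreERT labels perineurium sparsely and spares skin vessels. Compare branch points per reporter-positive nerve with reporter-bearing controls at matching hair cycle stages, and inspect the follicles, which it also targets. Altered branching would support a perineurial role. A negative result could reflect sparse deletion, so an endothelial claim still needs a driver that demonstrably spares perineurium.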